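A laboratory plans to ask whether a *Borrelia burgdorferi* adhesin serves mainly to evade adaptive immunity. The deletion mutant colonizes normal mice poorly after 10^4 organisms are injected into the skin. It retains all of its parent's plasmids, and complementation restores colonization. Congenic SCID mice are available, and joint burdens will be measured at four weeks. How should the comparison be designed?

Plasmid loss is the customary worry with this organism, but the plasmid content and complementation exclude it as the explanation.

The subtler issue is that removing an obstacle also makes a test easier to pass. Once there is capacity to spare, even a major deficiency may leave the outcome unchanged. Bloodstream trypanosomes, for instance, grow normally without most of their mitochondrial ATPase, yet become markedly sensitive to a drug that restricts its substrate supply.

Here the surplus would come from the inoculum. In SCID mice, 10^4 organisms can bring a defective strain up to parental levels, probably because the tissues support only so many. An attachment defect would then masquerade as a failure of immune evasion.

The dose must therefore be titrated in the immunodeficient host, with no verdict drawn from one matching pair of burdens. Start both strains at 10^4 and 10^3, and seek a dose that distinguishes them while the parent infects dependably. Confirm it with about ten fresh animals each for parent, mutant and complemented strain. To estimate immunity's share, include normal mice at identical doses and test the strain-by-host interaction on log burdens at each dose.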